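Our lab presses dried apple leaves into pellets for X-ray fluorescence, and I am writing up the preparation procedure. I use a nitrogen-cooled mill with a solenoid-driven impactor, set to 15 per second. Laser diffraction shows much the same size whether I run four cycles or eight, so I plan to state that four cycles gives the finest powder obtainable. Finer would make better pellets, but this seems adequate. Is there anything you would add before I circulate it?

That statement could mistake the limit of one setting for the limit of your leaves. At a high impactor rate, size can stop falling while the powder is still around twice as coarse as a moderate rate would make it. Doubling the cycles cannot reveal this, because both runs share the same rate. One possible cause is that the field switches before the impactor finishes traveling, although nobody should treat that as established.

I would complete the following work first.

1. Divide one well-mixed batch of leaves into portions of your routine mass, and use identical vials.
2. Give every portion 5 minutes to chill, followed by four grinding periods of 3 minutes with 1-minute cooling rests.
3. Change only the rate, starting with 10 per second and continuing with 8, 12 and 15. Expect any large improvement to appear here. Stay with small intervals near the minimum, as a miss of two can cost you roughly 50% in size.
4. Compare the powders using D[3,2] = 1/Σ(vᵢ/dᵢ). In other words, divide each bin's volume fraction by its diameter, add the results, and take the reciprocal. Lower is better. Record the 90th-percentile diameter as well, since coarse vein fragments make pellets uneven.
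5. Redo your time series at the best rate, with four periods of 1, 2, 3, 4 or 5 minutes. Specify the briefest that is about as fine as any longer one.
6. Mill additional portions at that rate and one setting to each side. Measuring the same powder again does not test whether the milling is repeatable.

Roasting can help dried tissue grind finer, but omit it here because you want the leaves' original composition.

My suggested rates derive from limited evidence on root tissue, so your optimum may differ. State in the procedure that the rate must be re-established whenever the tissue, sample mass or vial changes.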